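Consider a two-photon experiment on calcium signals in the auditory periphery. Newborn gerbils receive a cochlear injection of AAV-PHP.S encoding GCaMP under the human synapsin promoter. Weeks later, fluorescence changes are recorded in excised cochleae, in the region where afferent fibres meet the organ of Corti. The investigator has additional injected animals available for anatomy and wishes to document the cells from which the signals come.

A neuronal promoter cannot establish that these signals are neuronal. With this capsid and neonatal delivery, most inner hair cells may also express the transgene, and their fluorescence would lie directly against the afferent endings. Thin mid-modiolar sections are a poor check because they intersect very few hair cells.

Instead, cut fixed, decalcified cochleae perpendicular to the modiolus at about 220 µm. Select one vibratome section per turn that displays the hair cell row together with its neurons. Stain for GFP to detect GCaMP, calretinin to identify inner hair cells, and parvalbumin to identify ganglion neurons. Clear the tissue and collect confocal stacks.

Score a hair cell as positive when it exceeds mean non-neural background by more than two standard deviations. Express total and positive counts per 100 µm of row, or per ganglion volume for neurons, and compare with untreated animals to reveal cell loss.

The evidence for hair cell labelling is limited to small gerbil groups at one titre, so measure it for each new construct.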